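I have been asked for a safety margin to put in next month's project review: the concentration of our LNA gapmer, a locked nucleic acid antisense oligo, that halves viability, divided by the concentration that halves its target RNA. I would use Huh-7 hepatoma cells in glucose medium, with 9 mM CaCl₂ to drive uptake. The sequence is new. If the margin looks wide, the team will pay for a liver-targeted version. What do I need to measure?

Most people would run both curves in the usual medium and divide. That could flatter our candidate. In calcium-dosed Huh-7 cells, one gapmer whose liver-targeted form injures mouse liver kills markedly fewer cells in glucose than in galactose. Ours need not behave alike, but if it does, my numerator will be too large.

So controls come first. I'll prepare glucose medium and a glucose-free match with 10 mM galactose, both with 10% fetal bovine serum and 9 mM CaCl₂. Each gets untreated wells, a known hepatotoxic gapmer and a single-stranded gapmer tolerated in animals, with oligos at 2 µM. At 72 hours I'll read viability, subtract cell-free blanks and divide by untreated cells in the same medium. Sick untreated or tolerated wells mean adjusting medium, calcium or dose. No killing anywhere means checking uptake and exposing longer.

Knockdown can stay in glucose at 24 hours. I'll run the 0.125–2 µM viability curve in galactose if it separates the controls better, and otherwise in glucose, and name the medium beside the margin.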